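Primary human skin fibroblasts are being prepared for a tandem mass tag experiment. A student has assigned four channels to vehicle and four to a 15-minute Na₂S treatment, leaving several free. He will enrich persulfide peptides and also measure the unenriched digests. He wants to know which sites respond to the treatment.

Question 1: What should go in the free channels, and why?

Answer: They should hold a polysulfide positive control, such as cells given 200 μM Na₂S₄ for 30 minutes, and he should pilot all three conditions first. Whatever the quantification method, briefly applied sulfide may raise almost no sites where polysulfide or prolonged slow-donor treatment raises the majority. His present design cannot separate an absent response from a failed assay.

Question 2: How should he read the pilot?

Answer: He should divide each treated-to-vehicle ratio by the median ratio of non-cysteine input peptides, which preserves any broad shift. Unmoved sulfide ratios beside elevated polysulfide ratios support a real lack of detectable induction. If neither moves, the reagents, enrichment, and normalization need attention.

Question 3: Would unmoved ratios prove that fibroblasts ignore sulfide?

Answer: No, because rare sites and other effects could be missed. Laboratories also disagree, with salts clearly raising overall persulfidation in certain cells treated for 1 to 24 hours. The reason remains untested, so he should assay total signal in parallel wells and try other doses and times.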